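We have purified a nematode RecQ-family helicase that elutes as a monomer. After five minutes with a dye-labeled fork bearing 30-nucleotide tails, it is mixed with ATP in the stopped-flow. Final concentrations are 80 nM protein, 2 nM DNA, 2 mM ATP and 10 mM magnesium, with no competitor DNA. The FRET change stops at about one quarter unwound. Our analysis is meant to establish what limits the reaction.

Ordinarily one would add a capture strand to test reannealing, but that can trap enzyme and leaves the mixing sequence unexamined. Even a monomer may give only half its attainable plateau when ATP arrives last.

We will first hold the helicase with ATP and magnesium for five minutes and initiate with fork, running our existing sequence alongside at the same temperature and final concentrations. A higher plateau will implicate the protocol, while equal plateaus will send us to reannealing, inactivation and ATP depletion. With just one enzyme as precedent, we will assume neither outcome.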